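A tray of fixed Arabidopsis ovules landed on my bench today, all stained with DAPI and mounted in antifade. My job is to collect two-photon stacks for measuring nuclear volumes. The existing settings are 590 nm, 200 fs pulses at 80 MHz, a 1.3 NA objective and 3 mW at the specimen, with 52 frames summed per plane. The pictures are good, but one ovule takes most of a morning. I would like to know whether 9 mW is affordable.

My first instinct says that bleaching goes as power cubed, giving 27 times faster fading and three times the damage per image. But that exponent belongs to other dyes. For fixed, mounted DAPI under conditions like mine, a better starting point is a bleaching exponent b above 1 but no higher than 2, and a signal exponent s near 1.7.

With power ratio r, fading speeds up by r^b, frame number changes by r^(−s), and bleaching at equal counts changes by r^(b−s). Tripling should mean 3–9 times faster fading, as few as eight frames, and 0.5–1.4 times the bleaching. I will plan on the top of that range. Signal may begin saturating around 7 mW, and a merely fivefold gain could push the cost to 1.8 times.

The evidence for these exponents is thin, and the doses are calculated, so I need my own values.

First, I will use spare ovules in the same mountant, since DNA binding and antifade both affect the dye.

Second, I will measure signal per frame, S, against power at the specimen and fit s on logarithmic axes below any flattening. Then I will return to low power. Recovered signal means saturation, while a lasting loss means bleaching.

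Third, I will record decays on fresh fields at 3, 6 and 9 mW, correct for laser drift, and fit the rate per frame, k, using initial slopes if the curves are not exponential. The slope of log k against log power gives b.

Fourth, I will compare k/S, the bleaching cost per photon, and take the fastest acceptable setting. For exponential decay, N frames lose 1 − exp(−kN).

Finally, I will inspect finished stacks at matched counts for dimming, structural damage and shifted nuclear volumes. If I change wavelength, I will repeat the calibration and compare unnormalised decays.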